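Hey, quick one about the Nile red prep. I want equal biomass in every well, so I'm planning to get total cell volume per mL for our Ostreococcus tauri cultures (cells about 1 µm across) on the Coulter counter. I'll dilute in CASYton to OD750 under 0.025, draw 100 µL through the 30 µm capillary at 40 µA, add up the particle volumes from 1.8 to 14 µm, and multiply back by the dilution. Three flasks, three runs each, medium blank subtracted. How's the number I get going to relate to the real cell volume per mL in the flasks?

The deciding comparison is between the cells and the counting window. A 1 µm sphere holds about 0.5 fL, whereas the 1.8 µm cutoff corresponds to about 3 fL. Excluding small particles would be harmless if they carried little of the biomass, but here a typical cell needs six times its volume to register. Even cells about to divide will mostly fall short.

Dilution into CASYton, which is much less salty than seawater, could swell the cells. However, even an ideal threefold swelling gives a diameter of only about 1.45 µm, and any lysis would lose further signal. Blank subtraction and repeat runs cannot recover uncounted cells.

The number will therefore be far below the true cell volume, probably a small fraction of it, and will mostly represent clumps, debris and unusually large cells. That fraction can vary between flasks, so it cannot reliably equalise biomass. The lower limit should be reduced to about 0.6–0.7 µm, near the limit of a 30 µm aperture, using finely filtered, salinity-matched diluent and recalibrating with small beads. If the whole cell peak does not clear the noise, flow cytometry counts with a size estimate, or particulate carbon, would be a better basis.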